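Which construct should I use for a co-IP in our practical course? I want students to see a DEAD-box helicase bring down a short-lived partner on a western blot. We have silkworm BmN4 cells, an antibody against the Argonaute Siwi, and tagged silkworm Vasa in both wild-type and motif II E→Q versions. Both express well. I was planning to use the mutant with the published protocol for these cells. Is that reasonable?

Yes, use the mutant. E→Q becomes a gamble when you transfer it to a helicase for which it has never been validated, because it can weaken protein binding even while the enzyme clamps RNA. That is when you would begin with wild type and compare EDTA lysis against magnesium and nucleotide conditions.

Your bait is Vasa itself, and this mutation is an established trap for its complex with Siwi in these cells. Follow the published protocol, include wild-type and untagged lanes as usual, and compare Siwi signal relative to recovered bait.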